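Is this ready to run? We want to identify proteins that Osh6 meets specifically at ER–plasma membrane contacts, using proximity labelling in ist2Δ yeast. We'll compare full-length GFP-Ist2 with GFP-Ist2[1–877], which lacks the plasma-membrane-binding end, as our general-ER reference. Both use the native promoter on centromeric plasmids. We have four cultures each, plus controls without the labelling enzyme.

Best answer: Naturally labelled background proteins are the common complaint, but your no-enzyme controls cover those. I'd hold off because your reference depends on one cut changing just one thing.

When two functions rely on the same part, they go down together. Mutating a small bacterial RNA to break one pairing with its target, for instance, can break a second pairing that uses the same bases.

Your cut may remove both the tether and a usable platform for Osh6. Neighbours lost for the second reason would be wrongly labelled contact-specific.

Specifically, tagged Ist2[1–877] can mislocalize and form what look like aggregates, even expressed your way. Adding a plasma membrane anchor rescues it, so its disordered tail apparently needs both ends attached. Experience varies between labs, so image yours first with full-length Ist2 and an ER marker. You want a nuclear ring and no stray puncta.

If it fails, re-anchoring won't help you, since that recreates contacts. Try fusing the Osh6-binding segment, 704–761, to a dependable ER protein through roughly 40 spacer residues. This is untested, so confirm ER targeting and Osh6 recruitment, with a binding-site mutant as control, before labelling.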